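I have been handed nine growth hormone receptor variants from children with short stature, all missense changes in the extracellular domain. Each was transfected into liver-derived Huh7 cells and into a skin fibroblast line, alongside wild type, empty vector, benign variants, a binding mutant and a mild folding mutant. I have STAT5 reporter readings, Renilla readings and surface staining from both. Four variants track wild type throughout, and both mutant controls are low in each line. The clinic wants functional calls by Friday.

A variant's measured activity depends partly on the cell that has to fold it. Protein-production lines such as HEK293 EBNA can give a defective receptor normal signalling and surface levels, possibly because they fold marginal proteins well. If my four passes came only from such a line, I would need to repeat them elsewhere.

These readings, though, come from liver-derived cells, which suit a growth hormone disorder, and from unrelated fibroblasts. Neither is a production line, and both detect the mild folding mutant. I can score the data as they stand.

I will divide each reporter reading by its Renilla value, then calculate (variant − empty vector)/(wild type − empty vector) within each line. The benign and defective controls in that line will set its thresholds. Variants that pass in both are functionally normal, those that fail in both are damaging, and the rest are host-dependent or indeterminate. Surface staining will help explain any failures. Provided the four clear their thresholds, I will report them as functionally normal on Friday, with no further transfections.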